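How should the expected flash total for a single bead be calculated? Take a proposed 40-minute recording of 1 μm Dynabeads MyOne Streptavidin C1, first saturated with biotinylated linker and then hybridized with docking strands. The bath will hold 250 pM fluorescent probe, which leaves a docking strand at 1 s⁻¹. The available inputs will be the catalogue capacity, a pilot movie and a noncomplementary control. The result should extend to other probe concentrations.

An accessible site waits an average of 1/(k_on × c) for a probe at concentration c, then stays occupied for 1/k_off. Taking the DNA origami on-rate, k_on = 10⁶ M⁻¹ s⁻¹, these times are 4,000 seconds and 1 second. Waiting dominates, so N sites observed for time t give

E ≈ N × k_on × c × t.

Catalogue capacity cannot stand in for N. On C1 beads prepared like this, the observed events correspond to about one thousandth of it. We therefore invert the equation:

N ≈ E/(k_on × c × t) = E/0.6.

Obtain E from the pilot by merging consecutive-frame detections at one position and subtracting the control. To finalize N, simulate sites switching with the two mean times above, and select the number that reproduces each bead's E.

The data fix only the product N × k_on. If real binding is slower, N understates the physical sites, but the error cancels in predictions made with the same rate. Report N as origami-equivalent accessible sites, and predict other concentrations with that N and 10⁶ M⁻¹ s⁻¹.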